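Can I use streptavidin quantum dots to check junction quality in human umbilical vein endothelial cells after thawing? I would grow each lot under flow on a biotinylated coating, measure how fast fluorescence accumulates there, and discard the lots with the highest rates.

Use FITC-avidin for that decision. In rat microvascular cultures, dots show about fourfold higher baseline apparent permeability than this smaller protein, so strong signal needn't mean open junctions. Whether they cross or merely associate with cells is unsettled. The effect isn't established for your human cells, so check by running both tracers separately.

For each, divide accumulation slope by luminal intensity and multiply by channel volume over wall area. Label the dot result apparent permeability. Overlay avidin images on cell outlines, and reject lots for increased avidin accumulation along borders.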